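When does a quality filter throw away the thing you wanted?

Root DNA is often judged by ultraviolet purity ratios. Yet soil-kit extracts of phenolic-rich roots can have dreadful ratios and still amplify fungal targets, because compounds that absorb light need not inhibit the enzyme once diluted. A trial PCR rescues them.

Genome software can likewise reject a real large deletion for failing a read-depth threshold, possibly because coverage is uneven. A patient with two damaged gene copies then looks like a carrier. Both rules demand something that true cases can lack.

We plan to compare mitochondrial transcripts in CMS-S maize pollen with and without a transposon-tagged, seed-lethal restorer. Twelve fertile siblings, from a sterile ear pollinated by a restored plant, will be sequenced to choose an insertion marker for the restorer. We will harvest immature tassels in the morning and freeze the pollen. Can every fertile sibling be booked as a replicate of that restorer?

Booking them all assumes that one genotype lies behind every fertile plant. As with purity and depth, a usual feature is being treated as compulsory, so real exceptions get mishandled. The true marker could be rejected for missing one plant, and that plant's transcripts credited to the wrong gene. Unlike the overlooked deletion, though, this insertion can be truly absent, and another look at the reads won't find it.

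Mutations at many loci restore CMS-S pollen, and only restored pollen functions, so the cross selects new restorers. A fertile sibling may carry one instead of ours.

1. Keep candidate markers present in at least ten of twelve plants, even if others match perfectly.
2. Confirm absences by PCR, and sow a few spares before fixing replicate numbers.
3. Cross each exception to a known CMS-S heterozygote. Normal kernels indicate a different restorer, whereas about half defective kernels count against the marker.
4. Use only carriers of the validated marker as replicates.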